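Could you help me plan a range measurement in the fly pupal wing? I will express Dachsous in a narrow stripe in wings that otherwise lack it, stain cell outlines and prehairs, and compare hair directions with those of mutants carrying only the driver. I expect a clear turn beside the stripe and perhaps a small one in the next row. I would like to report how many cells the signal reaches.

Counting out to the last altered row could credit the signal with a shift it never transmitted. In mutant larval abdominal skin, weak shifts two cells from the source appear even when the binding partner is missing, so they are probably nonspecific. That is a reason to check your wings.

Raise four groups on matched backgrounds: dachsous mutants and fat mutants, each with the driver alone and with the driver plus the same Dachsous construct. Assign distances from cell outlines and score each row blind, giving each animal one value: (hairs pointing toward the stripe − hairs pointing away)/all hairs. Confirm that the fat mutants show no clear repolarisation beside the stripe.

For each row, subtract each mutant's own driver-only mean, then subtract the fat mutant's change from the dachsous mutant's change. Attach a confidence interval across animals. This is a first estimate, which assumes that nonspecific effects are similar and additive in the two mutants.

Report the unbroken run of rows responding clearly more than the control, including the second only if it turns with the first.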